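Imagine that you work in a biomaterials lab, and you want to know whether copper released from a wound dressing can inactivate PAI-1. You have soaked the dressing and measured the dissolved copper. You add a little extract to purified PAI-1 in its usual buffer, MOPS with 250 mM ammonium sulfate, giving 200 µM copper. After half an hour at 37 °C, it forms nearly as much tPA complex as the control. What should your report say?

You cannot yet say that the extract has no effect, because your buffer protects the protein. Ammonium sulfate keeps PAI-1 active, and it also suppresses inactivation by copper. At 250 mM salt, you need upwards of 1000 µM copper to lose half the activity in that time. At 100 mM, you need only about 150 µM.

So store the protein cold in high salt, and drop to 100 mM just before exposure. Aim for 4 µM PAI-1 in 50 mM MOPS at pH 7.4, and count whatever salt the extract brings. Beside the extract, run zero and 5–1000 µM CuSO₄, with the pH corrected beforehand. Give everything 30 minutes at 37 °C, add equimolar tPA, and measure the complex on a non-reducing gel. Subtract background and divide by the copper-free sample that was warmed alongside.

The numbers I gave you are rough guides, and an extract may behave differently from copper sulfate. Run both salt concentrations, and trust a negative result only when your copper standards show that the protein can respond.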